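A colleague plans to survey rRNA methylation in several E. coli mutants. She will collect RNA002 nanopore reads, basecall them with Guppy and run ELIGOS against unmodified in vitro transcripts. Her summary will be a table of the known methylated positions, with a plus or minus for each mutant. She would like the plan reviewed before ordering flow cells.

The order needs to include replicates of the wild-type parent, because the table could otherwise fill with false minuses. There is at least one wild-type strain in which this workflow finds 23S m6A2030 yet overlooks m6A1618, the three m5C sites and 16S m4Cm1402. Those modifications are present, but her table would score them as lost. The pattern is not the same in every laboratory, which is why she must establish it for her parent.

She should process the parent exactly like the mutants. At each position, she should downsample every parent replicate to the mutant's coverage, requiring at least 20 reads, and run each separately against the transcripts. She should also inspect 10 nucleotides on both sides, since signals can be displaced or come from an adjacent modification.

A blank in a mutant becomes a candidate loss only if every parent replicate has a call that no neighbour explains. Candidates then need a separate assay, such as SELECT qPCR for m6A.

I would approve the order with the parent added and the minus signs replaced by "candidate loss" or "undetermined".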